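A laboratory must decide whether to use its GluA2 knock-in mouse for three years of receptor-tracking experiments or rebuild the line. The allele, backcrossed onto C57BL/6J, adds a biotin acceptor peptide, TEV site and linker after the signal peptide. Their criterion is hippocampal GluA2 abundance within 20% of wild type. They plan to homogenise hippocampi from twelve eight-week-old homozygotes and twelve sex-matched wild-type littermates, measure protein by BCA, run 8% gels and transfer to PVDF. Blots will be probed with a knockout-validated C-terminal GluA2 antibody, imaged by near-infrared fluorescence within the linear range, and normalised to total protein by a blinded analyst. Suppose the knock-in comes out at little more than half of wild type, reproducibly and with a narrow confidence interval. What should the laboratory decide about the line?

What we measure on this blot is antibody bound to protein that dissolved, entered the gel, stayed on the membrane and fell inside the box we drew. Reading that as abundance assumes tagged and untagged GluA2 make the journey equally well.

Much of the design is reassuring. The antibody binds the opposite end from the insertion, so direct epitope disruption is unlikely. Knockout validation supports specificity, and any residual recognition of GluA3 would tend to hide a deficit. Linear imaging and total protein normalisation address saturation and loading, while littermates largely cover background. Endogenous biotinylated proteins are irrelevant because we are not probing with streptavidin. A real loss is also plausible, since an insertion beside the signal peptide could impair translation, processing or folding.

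Still, could a mouse with normal GluA2 give this result? The two groups contain physically different proteins. The added sequence could alter aggregation during sample preparation or retention on PVDF, and altered glycosylation or tag clipping could spread signal beyond the main band. Total protein staining would miss a loss specific to GluA2, and knockout validation says nothing about equal recovery. Such a bias would recur in every homozygote, so a narrow interval cannot exclude it. A few extra kilodaltons would not usually halve recovery of a protein this large, which makes this the less likely explanation. However, it is cheap to test compared with rebuilding a line, especially one that might carry the same tag.

The laboratory should treat the line as provisionally failing and make one check before rebuilding: targeted mass spectrometry on the same whole homogenates, using GluA2-specific peptides shared by both alleles and isotope-labelled standards. If the deficit persists, we rebuild, and if abundance is convincingly within 20%, we keep the line. I think a real shortfall is more likely than not, but the blot alone leaves some risk of discarding a usable mouse.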